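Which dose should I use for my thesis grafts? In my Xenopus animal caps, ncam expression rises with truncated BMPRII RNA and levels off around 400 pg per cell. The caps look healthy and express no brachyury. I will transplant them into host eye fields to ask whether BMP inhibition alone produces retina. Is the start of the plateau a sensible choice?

Let phospho-Smad2 set your ceiling. This receptor can suppress Activin/Nodal before fully blocking BMP, and losing both promotes retina. Absent brachyury cannot exclude that.

Titrate downward, blotting phospho-Smad1/5/8 and phospho-Smad2 at stage 15. Take the greatest BMP reduction that keeps measurable phospho-Smad2 within the control range. There may be none, which means changing reagents or claiming dual inhibition. Experience varies between labs, so check your clutches.

Outside frog caps, try retinal induction with and without Activin/Nodal inhibition first, as continuous dual blockade can lower eye-field expression in adherent human embryonic stem cells.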